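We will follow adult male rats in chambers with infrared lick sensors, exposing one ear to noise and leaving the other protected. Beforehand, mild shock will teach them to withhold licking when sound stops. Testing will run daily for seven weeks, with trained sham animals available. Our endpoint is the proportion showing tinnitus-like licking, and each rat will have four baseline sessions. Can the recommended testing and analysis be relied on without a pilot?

A hasty estimate could count healthy rats as positive by removing the shock and trusting the baseline cutoff. In spaced, shock-free sessions even shams exceed it, though the evidence is slim.

**Procedure.** We will keep each rat's final training current, shocking at most half of silent licks and no more than ten per session. Shams will follow the same schedule and calendar.

**Classification.** Baseline averages must be at most one lick per silent trial for every preceding sound band. In weeks five to seven, we will inspect shams first. If they remain within that cutoff, exposed rats consistently above it in any band are positive. Otherwise, the time-matched sham range becomes the reference.

**Reliability.** The matched comparison needs no pilot, since it checks the cutoff within our own experiment. Daily capped shock is known to keep working in adult males exposed awake in both ears: shams stay suppressed and many exposed rats keep licking. That isn't established for one-sided exposure, so predicting our yield would require a pilot. We will proceed with capped shock and matched shams, without assuming a positive fraction.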